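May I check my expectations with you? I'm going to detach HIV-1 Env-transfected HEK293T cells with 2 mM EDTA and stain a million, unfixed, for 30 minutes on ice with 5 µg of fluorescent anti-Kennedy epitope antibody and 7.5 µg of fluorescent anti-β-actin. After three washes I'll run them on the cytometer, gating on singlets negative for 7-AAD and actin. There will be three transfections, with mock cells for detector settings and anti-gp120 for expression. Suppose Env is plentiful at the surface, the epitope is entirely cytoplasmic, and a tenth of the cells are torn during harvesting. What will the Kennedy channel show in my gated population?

Let's draw two cells. The intact one has plenty of Env at its surface, but its Kennedy epitope sits beneath the membrane. Antibody cannot cross that membrane, and on ice there is very little endocytosis, so this cell gets no specific Kennedy signal. The torn one lets antibody reach the Env tails, including those on internal membranes, and may stain brightly. It also admits anti-actin and 7-AAD, so our gate removes it.

Could torn cells slip through? We might imagine one admitting antibody and then resealing before it meets 7-AAD. But our two antibodies are present together and are about the same size, so a hole that admits one admits the other, and actin is a very abundant target that largely stays in damaged cells. A cell that resealed before staining admits neither. To produce a convincing positive population, a good share of the damaged tenth would have to take up Kennedy antibody while escaping both exclusion markers. That is unlikely. Even if one in twenty escaped, they would make up only roughly half a percent of our gated events.

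Next we should consider background. Five micrograms is a generous amount of antibody, and Env-bearing fragments from torn cells could stick to intact neighbours. However, nonspecific binding should be similar on mock cells, and fragments often bring actin or DNA along. After three washes and singlet gating, we might see a slight shoulder, but coating most cells enough to resemble surface staining would take far more debris than we should expect.

So we expect the Kennedy channel in our gated population to be essentially negative, overlapping mock cells, while anti-gp120 is strongly positive. The Kennedy-bright cells should lie among the excluded actin-positive, 7-AAD-positive events, where they give us a useful confirmation that the antibody recognises its epitope when it can reach it.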